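Can a filter manufacture the pattern it assumes? I've been reading about microarray scores for inherited DNA gains and losses. They increase with the number of probes covered, so a severe cutoff discards short real variants. Looking at the survivors, I'd overestimate how long variants usually are.

Peptide searches can mislead likewise. Rapid digestion of bacterial proteins can leave many uncut sites, but a search allowing only two never considers sequences with more. Digestion then looks better than it was. Both outputs resemble the rule that selected them.

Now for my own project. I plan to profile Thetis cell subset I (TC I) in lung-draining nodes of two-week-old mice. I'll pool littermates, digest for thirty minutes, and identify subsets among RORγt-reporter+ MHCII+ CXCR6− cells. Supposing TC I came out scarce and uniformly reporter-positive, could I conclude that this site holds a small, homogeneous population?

I'd be describing a trait that I had already required, with all exceptions removed beforehand. My reporter threshold matches the score cutoff and the cleavage limit, and dim cells match the short variants and unsearched peptides. Uniform positivity would be guaranteed, and scarcity possibly exaggerated.

TC I are known to be low in RORγt. In mesenteric nodes at this age, reporter gating loses 40–50%, most of which fate mapping also overlooks. For lung-draining nodes, that's only a suspicion.

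I'll gate lineage-negative, CXCR6−, MHCII-high, NCAM1+ leukocytes first, then view the reporter against a reporter-free control. If sequencing confirms that the negative cells are TC I, I'll use the whole gate as my total.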